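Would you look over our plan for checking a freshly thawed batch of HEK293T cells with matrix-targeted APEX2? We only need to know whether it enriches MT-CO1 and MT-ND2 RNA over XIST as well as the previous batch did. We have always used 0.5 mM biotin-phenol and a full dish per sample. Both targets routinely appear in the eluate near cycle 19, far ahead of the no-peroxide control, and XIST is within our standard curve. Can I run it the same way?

Yes, you can. Probe dose becomes a concern when too little RNA comes off the beads to measure reliably, as can happen with small sorted populations. The remedy there is 5 mM biotin-aniline, which recovers more without the off-target capture caused by 5 mM biotin-phenol. Your targets come up around cycle 19, and even your distant transcript is quantifiable, so you have no shortage to fix. New chemistry would only spoil the comparison with your earlier batch.

Label replicate dishes with 0.5 mM biotin-phenol, keeping your established incubation and peroxide times, and include a dish without peroxide. Quench, extract promptly and treat with DNase so that mitochondrial DNA does not contribute signal. Use your normal RNA mass for the pulldown.

Work out each transcript's recovery relative to its own input, then divide each mitochondrial value by the XIST value. If both the recoveries and the ratios lie within your historical range, accept the batch. If they fall short, examine enzyme expression and localization.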